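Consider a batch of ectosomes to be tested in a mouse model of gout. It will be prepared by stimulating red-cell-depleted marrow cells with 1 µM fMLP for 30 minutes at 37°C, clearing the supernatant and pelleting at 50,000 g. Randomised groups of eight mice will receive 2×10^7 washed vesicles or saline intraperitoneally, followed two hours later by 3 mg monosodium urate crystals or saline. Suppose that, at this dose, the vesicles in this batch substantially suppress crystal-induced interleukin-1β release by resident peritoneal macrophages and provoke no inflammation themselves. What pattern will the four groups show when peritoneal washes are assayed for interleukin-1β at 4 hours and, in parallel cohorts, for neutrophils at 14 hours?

I start with what the crystals do. They activate the NLRP3 inflammasome in resident macrophages, and the released interleukin-1β helps drive neutrophil recruitment. Vesicles delivered into the same cavity two hours earlier are well placed to interrupt that sequence.

If I imagine getting a wrong answer despite clean controls, my first suspect is the source. Marrow is a mixture of cells, and fMLP is an artificial stimulus, so these vesicles might differ from those neutrophils shed in an inflamed joint. No group here would reveal that. It would matter for a claim about natural resolution of gout, but this batch's suppressive activity is given, so its origin cannot overturn the prediction.

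Could residual fMLP recruit neutrophils and hide the benefit? It would have to survive pelleting and washing at an active dose. A small soluble peptide should be heavily diluted, and the preparation is stated to provoke no inflammation, so I can dismiss that.

I also wonder whether recruitment could catch up by 14 hours through complement and other mediators. Those routes would have to replace nearly all the lost interleukin-1 signal. Since interleukin-1 is a major driver in this model, I expect them to leave a residual influx without erasing the difference.

I therefore expect saline followed by saline, and vesicles followed by saline, to give similarly low or undetectable interleukin-1β and few neutrophils. Saline followed by crystals should give the highest interleukin-1β at 4 hours and the largest neutrophil influx at 14 hours. Vesicles followed by crystals should give substantially less interleukin-1β and clearly fewer neutrophils, with both probably remaining above baseline. That pattern would show that pretreatment with this batch dampens crystal-induced peritonitis.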